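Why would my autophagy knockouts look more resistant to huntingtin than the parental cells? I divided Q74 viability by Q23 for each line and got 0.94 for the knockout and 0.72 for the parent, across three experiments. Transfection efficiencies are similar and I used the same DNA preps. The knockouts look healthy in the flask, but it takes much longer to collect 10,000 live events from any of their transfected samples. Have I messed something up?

Probably the ratio is misleading you. Slow collection from every transfected knockout sample suggests that transfection or Q23 is already killing many cells, so 0.94 may just mean that both samples are dying about equally. Check your existing files for raw Q23 viability and live events per second, which is a rough cell count if volumes and flow rates matched.

- A toxic control is likeliest, as autophagy-deficient cells may cope poorly with transfection or with overexpression itself, even of Q23 or a fluorescent tag. Halve the DNA and reagent, and change the medium after four to six hours.
- Dead cells may be going uncounted because they detach, fragment or lose fluorescence. Keep the floaters, check your scatter gate and add a 24-hour sample.
- The knockouts may simply plate or grow less well. If untreated wells are also sparse, adjust seeding to match confluence at transfection.

Next time, run untreated, reagent only, empty vector, tag alone, Q23 and Q74 in both lines. Divide every construct's viability by that line's reagent-only value (without the tag gate), so that a toxic control can't cancel out the effect. Add counting beads and report live cells and live transfected cells per well alongside the ratios. The first condition in which knockout numbers drop tells you what is hurting them.

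If gentler transfection doesn't help, use doxycycline-inducible lines. If the controls become healthy and the resistance persists at matched huntingtin expression, it may be real, and I'd test whether restoring the autophagy gene reverses it.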